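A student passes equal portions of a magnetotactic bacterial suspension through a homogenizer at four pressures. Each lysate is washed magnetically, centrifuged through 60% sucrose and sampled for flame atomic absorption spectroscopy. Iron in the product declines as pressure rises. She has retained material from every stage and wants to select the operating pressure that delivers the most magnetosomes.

1. How can such readings arise?

Gentler treatment leaves more cells whole. These can survive both purification steps, carrying iron that may be only 25–45% magnetite. Broken cells lose the other iron.

2. Could that reverse the ranking?

Yes. By calculation, 90% lysis can inflate apparent yield by roughly 25–45%, although direct evidence is limited.

3. What should she do?

She should count cells before and after each pressure using a permeant DNA stain, and inspect the products by electron microscopy. Wherever cells remain, she should disrupt, repurify and remeasure. Losing more iron than a rewashed-only control supports carryover.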